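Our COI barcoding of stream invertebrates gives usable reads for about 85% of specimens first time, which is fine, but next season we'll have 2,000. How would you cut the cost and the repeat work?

I'd switch to tagged amplicons, pooled and sequenced on a MinION. Assuming you currently use Sanger, sequencing is your main expense, and one flow cell will comfortably handle 2,000 barcodes. Expect roughly €1 to €2 per specimen in consumables once you own the primers.

Order primers with published 13 base tags. With 96 forward and 24 reverse tags, you can identify 2,304 wells, enough to include a blank on every plate. Pool equal volumes, bead clean, make one ligation library and call the barcodes with ONTbarcoder, which needs no command line. Run only a row per plate and the blanks on a gel.

Replace extraction kits with HotSHOT. Heat a leg or tiny piece of tissue in 20 µl of alkaline lysis solution at 95°C for 20 minutes, add an equal volume of neutralising buffer and use 1 µl in a 10 to 12 µl PCR. Keep columns for molluscs and stubborn specimens.

At 85% you'd face 300 repeats, so sort this year's failures by taxon and collection. Failures clustered by taxon suggest primer mismatch, and degenerate primers such as jgLCO1490 and jgHCO2198 should help, used with ordinary Taq because they contain inosine. Failures clustered by collection suggest poor preservation, so use 95% ethanol, replace it within a day or two and store cold. Good bands that gave messy traces will often resolve with nanopore reads, which let you separate the target from gut contents or parasites.

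Save the remaining failures for one repeat round, using tenfold diluted template and a shorter target such as BF2 with BR2. Trial one plate of known specimens before ordering all the tags.

If you'd rather not run a sequencer, send the pool to a nanopore or PacBio provider. Plate rate Sanger in one direction is only preferable if you need results in small batches through the season.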